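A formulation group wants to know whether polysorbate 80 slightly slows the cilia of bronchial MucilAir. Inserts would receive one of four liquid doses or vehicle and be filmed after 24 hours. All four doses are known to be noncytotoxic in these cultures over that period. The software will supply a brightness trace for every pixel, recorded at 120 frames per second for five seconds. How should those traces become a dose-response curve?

A beating cilium changes a pixel's brightness periodically, so the dominant peak in that pixel's spectrum estimates beat frequency. Five seconds of recording gives frequency steps of 1/5 = 0.2 Hz, and 120 frames per second covers frequencies below 60 Hz, comfortably above ciliary rates.

If n of N pixels show a clear peak, active area is 100 × n/N, and field frequency is the median of those n peaks. When n is tiny, a few noisy pixels can determine that median, which is why a minimum area is required.

Treating a passing field as functional also assumes that its tissue is alive. That assumption can fail at cytotoxic surfactant doses, where largely dead MucilAir can still read high. Here every dose is known to be noncytotoxic, so the area check is sufficient.

Accept frequency from fields above the usual threshold, and keep all area values, since low ones indicate ciliary impairment. Average the fields within each insert, divide by the vehicle mean, and fit both readouts against dose with inserts as the replicates.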